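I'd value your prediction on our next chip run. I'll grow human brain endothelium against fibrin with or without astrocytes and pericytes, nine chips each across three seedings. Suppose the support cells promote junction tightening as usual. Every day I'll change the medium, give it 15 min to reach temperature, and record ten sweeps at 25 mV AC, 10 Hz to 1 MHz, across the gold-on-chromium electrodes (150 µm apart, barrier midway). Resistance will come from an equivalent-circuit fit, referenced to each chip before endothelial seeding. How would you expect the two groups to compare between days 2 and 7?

It helps to follow the current from one electrode to the other. It first crosses the gold interface, which takes much of the voltage at low frequency. At 25 mV AC this is essentially capacitive charging, with negligible electrolysis or heating. It then reaches the cells, where the close spacing might suggest damage. However, the average field is only about 1.7 V/cm, and even the full 25 mV across one membrane is roughly a tenth or less of what electroporation needs. Brief daily sweeps should be harmless.

At the monolayer, current passes through junctions at lower frequencies and across the membrane capacitance at higher ones. Your sweep lets the fit separate those paths from the electrode and medium contributions. Any current escaping around the monolayer's edges would compress the difference, but should erase it only if coverage is poor.

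Finally, current crosses the gel, where support cells could add resistance of their own. Dispersed cells form no continuous seal, and your reference removes their initial contribution. Later remodelling should mostly appear in the fitted series resistance, while fresh, warmed medium keeps conductivity comparable.

I would expect the groups to start close together around day 2, then both rise as junctions form, with the astrocyte and pericyte chips pulling ahead and showing higher resistance by roughly days 5 to 7. The endothelium-only chips should level off lower. The size of the gap depends on your cells, but it can reasonably be read as junction tightening.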